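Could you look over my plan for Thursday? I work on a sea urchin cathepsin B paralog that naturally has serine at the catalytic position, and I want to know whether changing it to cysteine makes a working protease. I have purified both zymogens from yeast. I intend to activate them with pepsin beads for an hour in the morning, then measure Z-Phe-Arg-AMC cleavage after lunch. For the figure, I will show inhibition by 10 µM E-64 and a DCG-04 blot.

A repaired paralog keeps its other substitutions, so it can cleave substrate while resisting E-64, escaping DCG-04 labeling, and quickly digesting itself. Your schedule could lose the activity before lunch. Sample activation densely over the first ten minutes, stop with 10 µM pepstatin A, remove the beads, and assay immediately. Treat the serine parent identically and confirm on a gel that it is processed and survives. Call rescue if cleavage reproducibly rises with processing and enzyme concentration while parent and pepsin-only controls stay at background. Evidence for resistance is thin, so measure inhibition without requiring it.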